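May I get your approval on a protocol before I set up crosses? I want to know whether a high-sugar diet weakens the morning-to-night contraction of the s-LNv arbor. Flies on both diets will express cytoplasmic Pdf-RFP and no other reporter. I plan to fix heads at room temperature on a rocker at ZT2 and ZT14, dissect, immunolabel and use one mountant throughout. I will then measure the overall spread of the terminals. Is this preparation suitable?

Yes, it is. Fixed, immunolabelled brains become a concern when the target is the thin filopodia on s-LNv boutons, many of which can go unseen afterwards. That job needs a membrane label imaged in freshly dissected tissue.

Your endpoint is the extent of the whole arbor, and cytoplasmic Pdf-RFP shows its morning-to-night difference well after immunolabelling. Your flies also lack CD8::GFP, so the weakened rhythm seen in fixed brains carrying that marker does not apply. Go ahead with your fixation, and compare the size of the daily change between the two diets.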